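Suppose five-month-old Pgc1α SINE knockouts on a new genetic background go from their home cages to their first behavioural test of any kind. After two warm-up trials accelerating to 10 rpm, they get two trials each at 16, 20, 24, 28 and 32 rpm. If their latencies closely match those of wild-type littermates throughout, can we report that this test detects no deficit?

A latency comes from an animal, a task and whatever experience the animal brings. That last ingredient matters when earlier rod sessions precede a null: experienced Pgc1α SINE knockouts on C57BL/6J match equally practised controls across fixed speeds, although an unfamiliar reversing rod shows them to be impaired.

Here the test is the animals' first, so there are no earlier sessions to enter into the result. Speeds reaching 32 rpm also make it suitably demanding. The ordinary reading follows. Give the genotype differences with their confidence intervals, and report no detectable deficit on this test.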